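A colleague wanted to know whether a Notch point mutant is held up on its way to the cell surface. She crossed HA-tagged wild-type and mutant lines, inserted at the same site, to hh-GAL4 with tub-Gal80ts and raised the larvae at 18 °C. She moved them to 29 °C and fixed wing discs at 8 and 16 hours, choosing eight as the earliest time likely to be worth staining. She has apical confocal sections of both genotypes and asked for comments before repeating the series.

Her series starts too late. By eight hours, old and new protein overlap along the route, which can hide a delay. Two hours at 29 °C can already give detectable Notch in single, well-separated posterior cells. The protein is then still in endoplasmic reticulum (ER) puncta around the nucleus, so she can start a single-cell pulse-chase without making clones.

She should induce for two hours, fix one group immediately, and return the rest to 18 °C. Apical sections could miss the early signal, so she needs full-height stacks at high magnification, with the anterior compartment as background. If labelled cells merge, she should shorten the pulse, and if none appear, lengthen it.

Wild-type protein should overlap Calnexin at first, reach the Golgi (Golgin84) after about one hour of chase, cover the apical membrane by two, and also appear in endosomes (Rab5, Rab7) and nuclei by four. These timings are qualitative, so she should confirm them alongside the mutant. A gross block should show, but a modest slowing may not.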